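Activity staining is meant to catalogue the working forms of hydrogenase, a hydrogen-using enzyme, on a gel. With only a few percent hydrogen, some forms give no band, probably because they need more gas to work or reactivate. They can be mistaken for complexes that never assembled.

Likewise, the antibody MEM154 recognises one variant of an immune receptor on donor cells. Engineered cells with that variant can stain so faintly that they are assigned the other, probably because they carry fewer receptors. Both tests turn a difference of degree into an apparent difference of kind.

**Exercise**

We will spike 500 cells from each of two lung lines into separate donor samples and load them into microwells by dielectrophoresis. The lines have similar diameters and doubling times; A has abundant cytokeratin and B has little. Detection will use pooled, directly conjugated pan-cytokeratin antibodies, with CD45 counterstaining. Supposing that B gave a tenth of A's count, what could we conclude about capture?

**Solution**

One test strength is serving unequal responders, and the weaker may register as absent. B's captured cells could be sitting unseen, like the enzyme without a band or the faintly stained receptor. Direct staining alone can hide around nine-tenths of such cells, so blaming capture would be unjustified.

Covering many isoforms cannot be relied on to make scarce protein visible. Count cells before staining to separate loss from dimness, and stain matched aliquots indirectly. Use unlabelled mouse IgG1 primaries, starting at 5 µg/mL, then 10 µg/mL Alexa Fluor 488 anti-IgG1. Keep leukocytes out of that channel with an IgG2a CD45 antibody, such as 5B1. If dimness is responsible, B's count should rise severalfold while A's changes little.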